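A measurement that takes in its surroundings overstates its target, especially when the target is small. Calipers on a mouse's cheek grip normal muscle along with a tumor, so a barely existent growth can seem substantial. Averaging cannot help, whereas imaging can separate the growth from normal anatomy.

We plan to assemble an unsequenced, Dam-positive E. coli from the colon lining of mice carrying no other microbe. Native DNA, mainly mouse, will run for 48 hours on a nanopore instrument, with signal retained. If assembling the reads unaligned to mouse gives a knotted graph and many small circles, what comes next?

Match the parts:

| Cheek | Sequencing |
|---|---|
| Caliper volume | All unaligned reads |
| Tumor | Bacterial reads |
| Muscle | Mouse repeats and poor reads |
| More readings | More sequencing |

The match suggests that bacterial depth is exaggerated and some circles are false plasmids. This happens in human co-cultures, but needs checking in mouse tissue.

Since failure to align doesn't establish bacterial origin, add selection for Dam 6-methyladenine, which requires no bacterial reference. Call the modification, and score each read by the methylated fraction of its confidently called Dam sites, initially requiring three sites. Plot mouse and unaligned scores, and cut in the valley below the methylated peak. Assemble the selected reads and an equally large random subset of unaligned reads. If host leftovers were responsible, the selected set should give the more complete genome, without circles matching mouse repeats.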